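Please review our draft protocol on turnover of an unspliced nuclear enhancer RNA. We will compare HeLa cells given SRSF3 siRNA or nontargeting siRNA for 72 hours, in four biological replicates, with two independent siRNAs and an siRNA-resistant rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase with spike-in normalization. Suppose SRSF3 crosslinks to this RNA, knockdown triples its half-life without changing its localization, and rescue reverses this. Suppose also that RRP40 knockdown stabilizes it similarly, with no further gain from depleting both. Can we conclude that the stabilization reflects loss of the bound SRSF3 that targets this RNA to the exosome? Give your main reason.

I need to separate two claims: that this RNA's decay depends on SRSF3, and that it depends on the SRSF3 molecules bound to it. The first looks well supported. Two siRNAs and rescue make off-target effects unlikely, and a spike-in-normalized pulse-chase distinguishes decay from altered transcription. The RNA is unspliced and its localization is unchanged, so its own splicing or export is an unlikely explanation. The lack of additivity with RRP40 fits a shared pathway, assuming the chase could resolve a still longer half-life.

Could I get all of these results if the bound protein did nothing? SRSF3 regulates the splicing, polyadenylation and export of many transcripts, and 72 hours is ample time for their protein products to change. If depletion reduced an exosome subunit, the helicase MTR4 or an adaptor such as ZCCHC8, nuclear decay would slow. A flood of misprocessed RNAs competing for that machinery could do the same. Either way, this enhancer RNA would be stabilized in place, rescue would reverse the effect, and RRP40 depletion would add nothing because the pathway was already impaired. Westerns for SRSF3 and tubulin would reveal none of it.

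Only the crosslinking points to a local action, and it is weak evidence for one. SRSF3 is abundant and recognizes short, common motifs, so it contacts many RNAs without necessarily controlling their decay. Enhancer RNAs are also routinely exosome substrates, making this one a likely casualty of any general defect. Blotting a few decay factors could reveal such a defect, but normal levels would not exclude it.

So I cannot draw that conclusion, because there is a substantial risk that prolonged SRSF3 loss weakens nuclear exosome activity indirectly. I would mutate the RNA's SRSF3 sites in otherwise normal cells, confirm loss of binding, and test whether the mutant is stabilized and no longer responds to SRSF3 knockdown. Until then, I would claim only that its exosome-dependent turnover requires SRSF3.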